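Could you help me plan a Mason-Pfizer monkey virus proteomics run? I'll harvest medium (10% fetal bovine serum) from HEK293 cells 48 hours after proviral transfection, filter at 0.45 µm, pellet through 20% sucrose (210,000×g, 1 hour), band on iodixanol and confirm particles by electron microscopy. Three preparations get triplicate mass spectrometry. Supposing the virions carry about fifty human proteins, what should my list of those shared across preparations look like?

Let's start with what the mass spectrometer sees, which is peptides from everything in the band, whether or not they came from a virion. HEK293 cells release extracellular vesicles throughout those 48 hours, and many are about the size of our virus. They pass the filter, pellet through 20% sucrose and overlap with retroviruses in density. Iodixanol can improve the separation, particularly in a velocity gradient, but ordinary banding is unlikely to remove them all.

How much carryover would matter? Vesicles collectively contain thousands of protein species, and the instrument detects proteins across several orders of magnitude in abundance. Even a few percent of vesicle material could therefore add more names than our fifty. Electron microscopy confirms that virions are present but cannot establish that level of purity. Comparing preparations won't rescue us either, because the same vesicles turn up every time.

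We also have 10% serum, which contributes bovine proteins and vesicles. These can mask scarce peptides, and conserved bovine sequences can be assigned to human proteins. A combined human, bovine and viral search handles much of this, though shared peptides remain ambiguous.

Now imagine that the virions carried no human proteins at all. We would still get a reproducible list featuring CD9, CD81, ALIX, TSG101, annexins, heat shock proteins, actin and glycolytic enzymes. It would look convincing, because retroviruses and vesicles share budding machinery.

So we should expect a shared list of roughly several hundred human proteins, possibly over a thousand, with most of the true fifty forming a minority within it. To pick them out, we should process matched medium from mock-transfected cells, and ideally cells with a budding-defective provirus, through identical fractions. We then look for quantitative enrichment and co-migration with Gag, since simple subtraction would discard proteins present in both particles. Vesicle depletion or protease protection can further test the candidates, although protease spares vesicle interiors too.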